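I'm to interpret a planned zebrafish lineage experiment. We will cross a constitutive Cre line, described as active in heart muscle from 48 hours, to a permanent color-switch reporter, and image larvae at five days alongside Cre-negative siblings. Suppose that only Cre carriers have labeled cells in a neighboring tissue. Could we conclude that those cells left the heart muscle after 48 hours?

Spontaneous reporter switching would be the obvious doubt, but unlabeled Cre-negative siblings would answer it.

The inference uses a described start time to date a permanent mark. Such descriptions show only that activity existed by then, because earlier activity may have gone unsampled or undetected. If Cre acted in younger precursors, their descendants could be labeled without ever being heart muscle, and I'd be inventing a migration.

I only suspect that here. In mice, AMH-Cre is cited at E14–15 yet can mark essentially all Sertoli cells by E12.5, with target protein loss a day later, so its onset must be sought before E12.5. Reports on that are mixed, and our fish need their own check. I'll immunostain for the switched reporter at 24 and 36 hours, going earlier until it is absent, and note where it first appears. Until then I can conclude only that these cells or their ancestors experienced Cre.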